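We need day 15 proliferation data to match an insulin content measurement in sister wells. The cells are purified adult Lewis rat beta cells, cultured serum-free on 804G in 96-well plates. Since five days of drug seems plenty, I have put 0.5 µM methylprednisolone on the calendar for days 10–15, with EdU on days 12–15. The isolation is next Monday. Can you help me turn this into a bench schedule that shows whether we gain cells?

Build the calendar forward from Monday's seeding and treat for the whole two weeks. Counting back from day 15 puts your first dose well past day 6, when these cultures may already have lost their glucocorticoid response despite good survival. Starts up to day 3 work. You will not use up the effect by beginning early, because sustained treatment keeps bringing cells into S phase through day 15.

Call the seeding day 0. On Tuesday, day 1, take a baseline live count and add 0.5 µM methylprednisolone or vehicle. Feed with fresh medium and compound on days 4, 7, 10 and 13. Add 10 µM EdU on day 12, replenish it with the last feed, and fix on day 15. Dose the insulin wells on the same days so that they remain comparable.

EdU alone cannot show a gain in cells. Stain parallel wells with Hoechst and propidium iodide, count all live cells, and express the total relative to both baseline and vehicle. Expect no gain around day 6 and about half again as many cells by the end.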